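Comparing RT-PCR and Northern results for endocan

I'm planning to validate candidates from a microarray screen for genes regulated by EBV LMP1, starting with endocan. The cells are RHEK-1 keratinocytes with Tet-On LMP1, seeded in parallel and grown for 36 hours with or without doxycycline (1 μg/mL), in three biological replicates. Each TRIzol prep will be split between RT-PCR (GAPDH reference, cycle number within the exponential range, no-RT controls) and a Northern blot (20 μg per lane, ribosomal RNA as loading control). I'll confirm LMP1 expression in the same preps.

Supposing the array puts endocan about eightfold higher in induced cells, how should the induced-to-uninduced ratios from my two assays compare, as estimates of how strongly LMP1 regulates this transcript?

Both assays should show a strong increase, with broadly similar ratios, because they measure the same transcript in the same RNA. Neither has to land on exactly eightfold. Arrays often compress changes, and a faint uninduced Northern band makes that ratio imprecise, so agreement within roughly twofold would be good.

What could separate them is normalization. LMP1 can promote glycolysis, so GAPDH might rise on induction and lower the RT-PCR ratio, while the Northern is referenced to ribosomal RNA. However, a 1.5-fold rise in GAPDH would only turn eightfold into about fivefold. To erase the effect, this already abundant transcript would have to rise as much as endocan, which is unlikely and would be obvious in your GAPDH reactions at equal RNA input.

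The assays also share the same doxycycline comparison, so their agreement cannot itself separate the drug from LMP1. Doxycycline at 1 μg/mL can alter metabolism, but it is a routine inducing dose and an unlikely source of an eightfold rise in endocan. Treating cells that lack inducible LMP1 would make that attribution formal.

The straightforward expectation holds. Calculate the ratio within each replicate and report each assay's geometric mean and spread. Expect both to fall in the region of the array's eightfold value, which, with LMP1 induction confirmed, would support strong upregulation of endocan RNA at 36 hours.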